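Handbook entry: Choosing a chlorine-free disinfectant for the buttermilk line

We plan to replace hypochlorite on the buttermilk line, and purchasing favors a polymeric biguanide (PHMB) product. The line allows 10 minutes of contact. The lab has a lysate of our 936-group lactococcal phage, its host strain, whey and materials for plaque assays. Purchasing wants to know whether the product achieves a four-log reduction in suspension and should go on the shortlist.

A plaque forms wherever an infectious unit, whether one phage or several together, starts an infection in the lawn. With PHMB and these phages, expect titers to rise and fall across times and dilutions, so one sparse plate could shortlist a poor product. PHMB can gather the phages into intact-looking clusters, though this is only a possible cause of the swings.

1. Mix 10 µL lysate, 90 µL water and 100 µL 10% whey for 2 minutes, aiming for about 10⁷ plaque-forming units (PFU) per mL. The whey represents dairy soil.
2. Add 800 µL sanitizer, or water for the control. Span the label dose with your final concentrations, since survival can be substantial even above it.
3. Sample before addition and at 2, 10, 20 and 30 minutes to expose rebounds. Transfer 20 µL into 980 µL neutralizer, starting with M17 broth containing 3% Tween 80, 3% sodium thiosulfate, 0.3% L-cysteine and 0.3% L-histidine.
4. Plate consecutive tenfold dilutions in double-layer agar. Continue past the first expected blank, as plaques may reappear.
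5. Calculate PFU/mL = plaques × 50 ÷ (mL plated × dilution), with the dilution as a fraction. Keep each titer separate, because averaging hides disagreement. Divide the pre-addition titer by five for the added volume.
6. In parallel, add equal amounts of phage to neutralized sanitizer and to water, since leftover PHMB may suppress plaques. If the former yields clearly fewer, improve neutralization and repeat.
7. If titers rebound or disagree beyond the water control's scatter, report only minimum survival: the highest well-supported titer at or after 10 minutes. If they are consistent, report log₁₀(control ÷ treated) as a reduction in PFU.

Reject any dose whose survivors clearly exceed 0.01% of the control. Shortlist the product if a usable dose passes step 6 and consistently reduces PFU by four logs.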